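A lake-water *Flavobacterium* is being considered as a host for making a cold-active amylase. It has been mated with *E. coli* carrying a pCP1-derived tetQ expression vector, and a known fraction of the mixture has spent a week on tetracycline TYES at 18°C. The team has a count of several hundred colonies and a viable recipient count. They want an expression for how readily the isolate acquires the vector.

A quick division of colonies by recipients could assign a healthy transfer rate to an isolate that acquired nothing.

Let N be total viable recipients, p the fraction plated, f the transfer frequency and b(t) the chance that a plasmid-free cell forms a colony by day t. For rare transfer, the expected count is

C ≈ pN[f + b(t)].

Thus C/(pN) estimates f only when b(t) is much smaller than f. In *F. psychrophilum* on tetracycline TYES, the background term alone can amount to hundreds of colonies by days 6–7. Whether this isolate behaves similarly is unknown, so measure it: a matched mating with a plasmid-free donor sets f to zero.

If the counts are similar, subtraction leaves mostly noise, and b must be reduced. Substitute aac(6′)-aph(2″) for the tetQ coding sequence and try 10 µg/mL gentamicin, repeating the control. The expectation from *F. psychrophilum* is transconjugants in 3–4 days without background.

Finally, restreak random colonies and extract plasmid to find the confirmed fraction q. Since qC colonies are real, f = qC/(pN).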